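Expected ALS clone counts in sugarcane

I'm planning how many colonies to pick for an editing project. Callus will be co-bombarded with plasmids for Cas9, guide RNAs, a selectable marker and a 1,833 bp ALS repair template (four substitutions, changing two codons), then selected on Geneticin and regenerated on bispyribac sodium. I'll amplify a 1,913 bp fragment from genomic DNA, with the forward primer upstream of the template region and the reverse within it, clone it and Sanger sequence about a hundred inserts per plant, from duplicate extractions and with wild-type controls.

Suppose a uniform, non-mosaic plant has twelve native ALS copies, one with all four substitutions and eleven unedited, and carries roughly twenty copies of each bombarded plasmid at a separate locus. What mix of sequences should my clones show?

The reagent with a second job here is your reverse primer, which also binds the twenty integrated templates. Those lack the forward site, so they are copied only linearly. An unfinished copy could, however, anneal to a native allele and be extended into an amplifiable false edit.

To matter, that must happen early, while template copies are still comparable in number to native ones. At that stage the partner strands are at roughly femtomolar concentrations and hardly ever meet. By the time strands reanneal readily, native amplicons outnumber template-derived strands by many thousandfold. I would therefore expect well under one such clone per hundred. Leftover free plasmid should also be negligible in a regenerated plant.

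The polymerase and cloning host can also reshuffle the native products. Unfinished strands can switch alleles in late cycles, and E. coli can repair cloned heteroduplexes in patches. Either may separate your two codons, but only the minority of molecules involving the edited allele can show it, and neither should much change the overall frequency of each substitution. A proofreading enzyme, generous extension and modest cycle numbers will keep this small.

Assuming that your primers match all twelve copies, expect about eight clones per hundred with all four substitutions and about ninety-two unedited, showing natural allelic variation. Sampling alone gives roughly three to fourteen edited clones. An occasional clone may carry only one changed codon and should not be read as another allele. A hundred colonies is ample for detecting the edit, though only approximate for counting edited copies.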